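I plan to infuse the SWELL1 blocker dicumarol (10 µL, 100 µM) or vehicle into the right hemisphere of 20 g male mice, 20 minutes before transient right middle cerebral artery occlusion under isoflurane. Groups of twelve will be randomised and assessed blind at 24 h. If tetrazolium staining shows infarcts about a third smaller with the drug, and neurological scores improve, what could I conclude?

Let's put the dose on the board first. Ten microlitres at 100 µM is 1 nmol, or about 0.34 µg. Spread through a hemisphere of roughly 200 µL, that gives around 5 µM before binding and clearance, with more near the infusion site, so local channel block is plausible. Dicumarol is also an anticoagulant, but we are giving only about 0.017 mg/kg, far below usual anticoagulant doses, and existing clotting factors take hours to decline. Anticoagulation is an unlikely explanation.

Next we have the volume, which is large for a mouse brain and could raise pressure or injure tissue, particularly if delivered quickly into parenchyma. Both groups receive it, however. To manufacture a one-third difference, the infusion would have to be substantially more damaging in controls, which is unlikely with matched solvent, pH and rate. The same reasoning covers protection by isoflurane.

The real limit is selectivity. Dicumarol inhibits NQO1 at concentrations below those needed for SWELL1 and can uncouple mitochondria, so we can't assume that only the channel is affected. Could those actions simply distort the tetrazolium stain? Inhibiting dye reduction would tend to enlarge the pale region, and it wouldn't improve neurological scores. We can therefore believe the tissue sparing, even though its molecular cause remains open.

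We could conclude that local dicumarol pretreatment reduces infarct size by about a third and improves neurological outcome at 24 hours in male mice in this model. That is consistent with SWELL1 contributing to the injury. To assign the benefit to SWELL1, we would need to show that the drug adds little protection when the channel is deleted from the relevant brain cells. Lasting benefit and efficacy after stroke onset would each need their own experiment.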